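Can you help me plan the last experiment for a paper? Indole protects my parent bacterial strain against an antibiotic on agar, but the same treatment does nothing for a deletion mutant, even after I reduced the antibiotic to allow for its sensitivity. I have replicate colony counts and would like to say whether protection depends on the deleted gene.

Counts like these arise either when a deletion abolishes protection or when it changes the amount of indole needed. One concentration cannot separate those explanations. Test both strains at 0, 0.1, 0.25, 0.5 and 1 mM, each level enclosed separately, with and without their matched antibiotic doses. Compare surviving fractions against zero indole. Should the mutant remain unresponsive, try 0.05 mM, 2 mM where tolerated, and nearby antibiotic levels. Any repeatable rescue excludes strict dependence. Claim a requirement within that range only if no tolerated dose protects and complementation brings protection back.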